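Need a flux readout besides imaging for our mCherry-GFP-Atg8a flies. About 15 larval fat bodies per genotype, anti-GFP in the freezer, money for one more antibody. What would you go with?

I'd buy anti-Ref(2)P, the fly p62, which accumulates when autophagy is impaired and is independent of your reporter. Your anti-GFP can then report cleavage on the same samples.

- Lyse five stage-matched fat bodies in about 40 µl of sample buffer and load 10 to 15 µl, giving three replicates per genotype.
- Measure Ref(2)P against total protein, and free GFP (27 kDa) against intact reporter (about 70 kDa).
- To test induction, starve feeding third instars on 20% sucrose for four hours. Avoid wandering larvae, which already have developmental autophagy.

Check Ref(2)P differences by qPCR, since transcription also changes its level. Try the GFP blot before ordering: if free GFP is undetectable and you mainly study short starvations, buy anti-mCherry instead, because mCherry survives lysosomes better.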